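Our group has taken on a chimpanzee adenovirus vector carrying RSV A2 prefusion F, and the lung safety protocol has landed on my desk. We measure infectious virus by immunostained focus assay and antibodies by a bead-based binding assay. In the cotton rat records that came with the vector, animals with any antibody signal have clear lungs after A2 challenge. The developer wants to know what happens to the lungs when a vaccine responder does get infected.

I need animals that are positive in both assays, and these records suggest that A2 will hardly ever give me one. Diluting the vaccine alone will just turn protected responders into infected nonresponders. Tenfold more A2 is unlikely to help, and it tends to add alveolitis in every group. A different way of counting virus changes none of this.

What should work is weak immunity facing the other subgroup. I need both conditions, since a strong response to F cross-protects.

1. I will challenge with 10⁵ pfu of RSV B Wash 18537 at week seven, after taking serum, and harvest lungs five days afterward.

2. I must find the marginal dose for this vector. For Ad26 it is about 2×10⁵ to 6×10⁵ particles, with breakthrough largely gone by 10⁶, but I have no evidence that those numbers transfer. I will pilot a wide series in two- to threefold steps, aiming for antibodies in roughly three animals out of four. Tenfold steps could skip the window entirely.

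3. I will concentrate animals there and divide my target by the pilot's double-positive fraction. A target of fifteen at a hypothetical 30% means fifty, with a few extra. I will also retain a protective dose, because a negative culture does not guarantee an undamaged lung.

4. I will add a neutralization assay and call an animal seropositive if either antibody test is positive. Infected nonresponders, infected responders and protected responders will be analyzed apart, so that averaging cannot conceal a modest effect.

5. Each subgroup will be compared with mock-vaccinated, previously infected and formalin-inactivated vaccine controls, once I have confirmed that the last has significantly more alveolitis than the other two.

Should the developer require matched challenge too, I can measure lung NS1 RNA against beta-actin by RT-qPCR. The cutoff would be the geometric mean of mock-challenged animals plus ten standard deviations, and the signal should track nasal titers. It gets its own table, as it does not establish infectivity. Even a clean outcome throughout will leave infant risk open.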